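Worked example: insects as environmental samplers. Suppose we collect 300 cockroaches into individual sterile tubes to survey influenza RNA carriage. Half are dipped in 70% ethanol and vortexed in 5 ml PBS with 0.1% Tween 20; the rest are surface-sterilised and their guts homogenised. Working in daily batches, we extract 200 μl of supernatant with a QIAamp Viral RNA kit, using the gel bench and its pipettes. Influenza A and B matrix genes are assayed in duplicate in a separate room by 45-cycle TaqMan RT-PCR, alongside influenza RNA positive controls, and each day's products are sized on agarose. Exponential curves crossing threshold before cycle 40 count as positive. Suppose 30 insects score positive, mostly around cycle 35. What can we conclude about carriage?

I start with what the TaqMan probe responds to, which is any amplifiable copy of its matrix gene target. It cannot distinguish viral RNA from DNA made in yesterday's reaction. Here each day's products, presumably including the positive controls, are opened for agarose sizing, and the next batch is extracted on that same bench with the same pipettes.

Could enough get across? A finished reaction holds very roughly a billion or more copies per microlitre, while cycle 35 typically represents only tens of copies. A minute trace in a pipette barrel would suffice. The QIAamp column recovers DNA as well as RNA, and the separate assay room gives no protection because the contaminant arrives inside the extract.

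If no cockroach carried influenza, I would therefore still expect scattered late positives, with exponential curves and correctly sized bands, probably becoming commoner after the first gels. Duplicates could agree because they share an extract, and no-template controls prepared in the assay room could stay clean. Real low-level carriage would also give late curves, so cycle number cannot separate the two.

I cannot conclude that 10% of the insects, or any of them, carry influenza RNA, and I think amplicon carryover is the likeliest explanation. I would rerun the positive extracts without reverse transcriptase, since influenza has no DNA stage and a persisting signal would identify contaminating DNA. I would then re-extract untouched material in a product-free area with dedicated pipettes, fresh reagents and interspersed buffer blanks, accepting only positives that require reverse transcription and are confirmed at a region never amplified in this laboratory.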